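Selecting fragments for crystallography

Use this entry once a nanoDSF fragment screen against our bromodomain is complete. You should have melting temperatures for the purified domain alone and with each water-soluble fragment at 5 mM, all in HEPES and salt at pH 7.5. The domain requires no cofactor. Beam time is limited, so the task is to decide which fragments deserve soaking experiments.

1. Treat protein, buffer and candidate fragments separately with pH-equilibrated Chelex (50 mg/mL, one hour), saving untreated portions. Any of them may carry stray metal that stabilises even a non-metalloprotein and distorts the ranking.
2. Remove the resin and recheck pH and concentrations, because treatment can alter both.
3. Melt both sets in triplicate, with and without fragment, since the error's size cannot be predicted. Verify clear drops using EDTA and metal add-back.
4. Prioritise by Tm(treated, with fragment) − Tm(treated, alone), because shifts that vanish may have come from metal.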